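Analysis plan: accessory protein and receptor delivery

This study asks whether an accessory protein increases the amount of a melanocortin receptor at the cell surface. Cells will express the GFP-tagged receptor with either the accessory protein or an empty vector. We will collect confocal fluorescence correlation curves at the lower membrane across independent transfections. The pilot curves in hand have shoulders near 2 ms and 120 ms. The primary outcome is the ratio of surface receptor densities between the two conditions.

Rationale. We will not assume that the earlier shoulder is blinking. The focus also samples cytoplasm, where intact, membrane-bound receptor can diffuse on this timescale. A blinking fit would count that receptor as delivered and could hide the very redistribution we seek.

Model. Curves will be described by surface 2D diffusion plus internal 3D diffusion, multiplied by microsecond photophysics:

G(τ) = G∞ + [1 − T + T·exp(−τ/τT)]·{(1 − f)/(1 + τ/τslow) + f/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))]}/N

Calibration will fix the focal elongation s and lateral radius w₀. The photophysical time τT will begin at 5–10 µs and remain much shorter than τfast. Both diffusion coefficients will follow from D = w₀²/(4τD).

Deciding control. Batch fitting will wait until a few cells per condition have been measured at the normal and doubled pinhole diameters. We will accept the diffusion assignment only if τfast lengthens. If it is independent of volume, we will fit it as photophysics.

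Supporting controls. The model rests on limited evidence from adrenergic receptors, so we will also do the following:

1. We will substitute an exponential for the 3D term and judge by weighted residuals, disregarding adjusted R².
2. We will step the focus into the cell, expecting a larger fast fraction f and stable coefficients.
3. If an extracellularly tagged construct is available, we will apply an impermeant dye, expecting f to become small.
4. We will probe cytosolic and membrane fractions for GFP to distinguish free tag from full-length receptor.

Outcome. Apparent surface density will be (1 − f)·N/(πw₀²), where N is the fitted particle number. Conditions will be compared with transfection as the replicate. Because f depends on focal height, one focusing procedure will apply throughout. We will state that the calculation assumes equal brightness in both pools, and report the second pool as fast intracellular diffusion without naming an organelle.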